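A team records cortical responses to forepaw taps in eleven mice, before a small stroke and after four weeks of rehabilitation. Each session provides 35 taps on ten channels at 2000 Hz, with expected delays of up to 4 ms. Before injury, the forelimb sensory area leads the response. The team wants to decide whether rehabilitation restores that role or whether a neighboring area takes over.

Question 1. How should they estimate which area leads each session?

Answer. They should run a General Linear Kalman Filter through each tap individually, using eight lags (4 ms × 2000 Hz) and both adaptation constants near 0.02. They then calculate squared partial directed coherence, average it over taps and the band of interest, and compare each area's summed outflow. Peaks will appear a little late.

Question 2. Why might one model fitted to all taps falsely suggest reorganization?

Answer. With this rate and these constants, a joint model adapts quickly and follows noise. Spurious links can erase the forelimb area's lead, making a recovered network look diffuse. Joint fitting would require downsampling to about 500 Hz with fewer lags, or much smaller constants.

Question 3. What would justify trusting the verdict on recovery?

Answer. Good fit would not, because wrong networks can fit well. The analysis should first recover the known leader before injury, with a 95% bootstrap interval across mice above zero for its margin over second place. Support for the settings is thin, so the verdict must also survive neighboring orders and constants.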